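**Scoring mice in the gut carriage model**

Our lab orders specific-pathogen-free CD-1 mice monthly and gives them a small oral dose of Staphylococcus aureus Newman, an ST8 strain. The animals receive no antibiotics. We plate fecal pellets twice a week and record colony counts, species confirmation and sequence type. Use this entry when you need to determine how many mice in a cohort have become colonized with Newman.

1. Culture noses and feces from every shipment before dosing, and save isolates. Purchased mice can already carry ST8, although how often is unknown.
2. Set carrier cages aside. Residents may exclude Newman while keeping every plate positive.
3. Cage shams separately, because screening can miss carriers.
4. Compare spa sequences from several colonies per mouse with Newman and any residents, because sequence type cannot establish origin.
5. Count only Newman matches. Confirm them by genome comparison if residents share the spa type or baselines are missing, since spa alone is then inconclusive.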